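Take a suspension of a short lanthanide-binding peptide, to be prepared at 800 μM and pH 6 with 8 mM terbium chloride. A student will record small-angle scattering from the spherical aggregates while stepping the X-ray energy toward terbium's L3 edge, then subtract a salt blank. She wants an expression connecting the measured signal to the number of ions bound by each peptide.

Resonant amplitude follows terbium enrichment, which survives blank subtraction. Model the particle's terbium number density as

n = rp + s,

where p is peptide number density, r is ions per peptide and s is terbium assigned to peptide-free salt, per particle volume. A homogeneous sphere forces s = 0, and its ratio, n/p, is roughly ten times too high here. Therefore include complex, salt and water as separate components, fitting the nonresonant, cross and resonant terms simultaneously. Then r = (n − s)/p. Present this peptide-phase value as the model's estimate of stoichiometry.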